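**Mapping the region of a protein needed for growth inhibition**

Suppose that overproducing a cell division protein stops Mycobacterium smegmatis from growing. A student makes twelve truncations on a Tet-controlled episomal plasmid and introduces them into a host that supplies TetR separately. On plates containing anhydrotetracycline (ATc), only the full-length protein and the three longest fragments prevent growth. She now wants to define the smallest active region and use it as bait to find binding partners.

The boundary depends on whether the shorter fragments are really inactive. ATc does not always relieve repression completely, even at high doses or with reduced TetR. An active fragment that accumulates poorly may therefore stay below its inhibitory threshold, making a dispensable region seem essential. Before drawing the map, test every construct in cells that have no TetR, where inhibition appears as a failure to yield transformants.

1. Electroporate equal amounts of each plasmid into a single batch of repressor-free cells. Include empty vector, the inhibitory full-length construct and a no-DNA control.
2. Introduce the same preparations into the TetR host. Normal recovery without ATc shows that the DNA is sound.
3. Plate dilutions on selective agar. Calculate relative efficiency as construct colonies per microgram divided by empty-vector colonies per microgram in the same host. Repeat independently.
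4. Take about 0.01 as a provisional cutoff. Inhibitors typically lie near 0.001 or lower, whereas inactive constructs can reach about 0.1. These guides come from a narrow range of proteins, so adjust for replicate scatter and retest borderline fragments.
5. Spot tenfold dilutions of the TetR transformants on 0 to 50 ng/mL ATc, using intermediate doses to rank potency. Sample any liquid cultures within hours, since cells with lost or rearranged plasmids can dominate within a day.
6. Score a fragment as active if either assay is reproducibly positive, noting those detected only without TetR. Score it as inactive at the expression achieved only if it transforms and grows normally without TetR and is unaffected by induction.
7. Sequence the promoter and insert from repressor-free transformants of inactive fragments. For those that define the boundary, compare tagged protein with the full-length inhibitor by Western blot. Detecting RNA is insufficient.

Choose the shortest active fragment as bait. A negative fragment that is barely detectable cannot establish a boundary, and failure to transform does not distinguish killing from arrest.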